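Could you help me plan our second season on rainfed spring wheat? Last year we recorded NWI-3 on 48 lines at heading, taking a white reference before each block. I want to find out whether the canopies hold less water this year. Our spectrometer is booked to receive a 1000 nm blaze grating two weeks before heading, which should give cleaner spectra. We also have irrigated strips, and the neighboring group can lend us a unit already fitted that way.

Borrow that unit before yours leaves. Changing the grating can displace NWI-3 in spite of white referencing, and the displacement would look exactly like a year effect.

1. Write down the mirrors, grating and processing settings, and confirm that the loaner matches your planned configuration.
2. Trigger both instruments together over irrigated and rainfed plots spanning the values you expect. Keep the panel, height, viewing area and smoothing identical. This overlap matters most, because there is no established correction to look up.
3. Compute d = old NWI-3 − new NWI-3, and inspect it against each pair's average.
4. Where d stays level, add its mean to this year's readings. Where it slopes, use Deming regression to obtain old = a + b × new.
5. On another day, test unused plots to see that corrected differences scatter around zero. When your unit returns, check it beside the loaner too.
6. Claim a change between years only if it exceeds the sampling and calibration uncertainties combined.

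If the overlap cannot happen in time, postpone the refit.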